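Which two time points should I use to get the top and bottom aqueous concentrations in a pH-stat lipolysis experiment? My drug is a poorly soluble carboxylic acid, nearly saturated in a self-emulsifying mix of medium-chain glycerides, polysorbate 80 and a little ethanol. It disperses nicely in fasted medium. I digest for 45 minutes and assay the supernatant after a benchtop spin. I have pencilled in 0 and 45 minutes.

Keep time zero, just before adding enzyme, but move the second sample to about 5 minutes and inhibit its lipase immediately. Before digestion, fine droplets remain in your supernatant, so the reading should be near its maximum. Early digestion can drive drug into a dense oil and precipitate. Some then returns, so 45 minutes may read far above the true bottom. Avoid that oil, just over the pellet, when pipetting. This timing has narrow support, so run one full time course if you can and use its lowest point.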